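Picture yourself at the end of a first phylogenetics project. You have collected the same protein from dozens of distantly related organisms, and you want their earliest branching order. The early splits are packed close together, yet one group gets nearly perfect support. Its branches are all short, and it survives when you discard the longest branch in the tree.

Now, those organisms may simply be the leftovers. When quickly changing sequences attract each other, the sluggish ones get lumped together by what they inherited unchanged. One deletion won't cure that. So set your tree aside and ask who has changed most. Count lone substitutions at conserved sites, and watch which branches random sequences join under parsimony. Throw out the leaders and measure again, around four times, because each layer hides the next. Is your group just the bottom of that ranking? Then, whatever its support, you need independent evidence before believing it.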